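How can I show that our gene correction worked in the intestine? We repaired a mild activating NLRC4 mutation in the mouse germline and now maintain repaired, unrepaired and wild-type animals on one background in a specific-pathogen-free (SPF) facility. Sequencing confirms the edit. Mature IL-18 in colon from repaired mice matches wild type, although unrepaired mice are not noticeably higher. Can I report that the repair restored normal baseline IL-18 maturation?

**Best answer:** A normal microbiota drives so much intestinal IL-18 that a slightly overactive inflammasome can look like a healthy one. Your unrepaired controls already resemble wild types, so a failed repair would have passed this test too.

You first need conditions that expose the defect. In germ-free mice, expect very little wild-type IL-18, while IL-18 driven by the mutation can remain.

Transfer embryos into germ-free foster mothers and breed all three genotypes in isolators, allowing several months. Monitor sterility with culture and 16S PCR. Keep SPF counterparts of the same age and sex. Freeze flushed whole colon, measure IL-18 per tissue weight in a single run, and blot each animal separately for the mature 18 kDa form.

Check that germ-free housing lowers the wild-type signal, and test whether it enlarges the unrepaired-minus-wild-type difference. Rescue is supported if germ-free repaired mice fall clearly below unrepaired mice and close to wild types.

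Masking has little direct evidence behind it, and your allele might require microbial ligands. If unrepaired mice stand out under neither housing condition, this readout cannot demonstrate rescue.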